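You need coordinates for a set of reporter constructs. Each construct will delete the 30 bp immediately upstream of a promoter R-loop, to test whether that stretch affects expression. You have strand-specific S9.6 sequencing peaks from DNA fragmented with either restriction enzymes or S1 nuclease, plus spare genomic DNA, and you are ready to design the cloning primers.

**Likely problem:** The deletions could miss their targets. Restriction peaks usually stop at enzyme sites, while S1 can misplace junctions and represent the strand-specific pattern poorly.

**Remedy:** Remap first using mung bean nuclease, which degrades the looped-out strand and cuts junctions with little loss of hybrid. Incubate DNA overnight at 37 °C with 5 U per 100 µl. Extract with phenol-chloroform, shear to about 250 bp, capture with S9.6, and sequence a single-stranded library. Position deletions from clustered read starts.

**Caution:** Evidence for base-level accuracy is thin, so verify it on a known synthetic junction.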